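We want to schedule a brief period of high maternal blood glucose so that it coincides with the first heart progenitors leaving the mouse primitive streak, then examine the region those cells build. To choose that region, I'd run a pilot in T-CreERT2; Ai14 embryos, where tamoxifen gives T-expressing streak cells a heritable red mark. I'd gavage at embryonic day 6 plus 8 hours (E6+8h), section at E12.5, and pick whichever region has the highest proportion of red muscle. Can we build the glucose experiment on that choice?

That pilot would send you to the wrong region. With your alleles, an E6+8h gavage marks the bulk of atrial and outflow tract muscle but only around a third of the ventricular muscle, whose progenitors actually depart first. You would time the glucose for one cohort and then examine the descendants of another.

Choose by the order in which label disappears. Pair mice for two hours and count that as E0. Give each pregnant female one gavage, at E6+8h, E6+21h, E7, E7+7h or E7+11h, and score the red fraction of each region at E12.5. The ventricles are mostly unmarked with the fourth time and wholly unmarked with the fifth, when atria and outflow tract still average up to a fifth. Examine parallel litters at each dosing time, because one age covers several morphological stages.

*Does anyone know why the first cells get less label?*

The likely reason is that T and Cre levels are lower when they leave. It could instead be that later cells sit longer in the streak with active drug. Your choice is the same either way, so run the staggered pilot and make the ventricles your primary readout.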